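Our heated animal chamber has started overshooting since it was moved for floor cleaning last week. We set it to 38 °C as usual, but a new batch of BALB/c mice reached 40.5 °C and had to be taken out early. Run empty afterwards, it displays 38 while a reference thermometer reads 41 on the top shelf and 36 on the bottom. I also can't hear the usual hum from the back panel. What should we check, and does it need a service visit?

The circulation fan has almost certainly stopped. Without it, hot air collects at the top while the control sensor reads 38 at its own height, which explains both the gradient and the missing hum. Keep animals out until it's fixed.

Start with what the move could have disturbed. Check for a separate fan plug, a knocked switch or speed dial, and vents pushed against the wall. Then unplug the chamber and look for a blown fuse, a loose accessible connector or a shifted panel jamming the blades. Once it's powered again, a strip of tissue at the air outlet will show whether air is moving, though some fans only run with the door shut.

If that restores the fan, you probably don't need a visit. Book one if it stays silent, spins stiffly, blows another fuse or got wet during cleaning. Don't compensate by lowering the set point, as the gradient will remain.

Before using it again, run it for a full session with empty cages in place and probes on each shelf. Aim for agreement within about 0.5 °C, and test the overtemperature cutoff. If the shelves agree but the display doesn't, the sensor needs repositioning or calibrating.

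Have the vet check the BALB/c mice if that hasn't happened, and record their exposure, since it could affect later heat responses.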